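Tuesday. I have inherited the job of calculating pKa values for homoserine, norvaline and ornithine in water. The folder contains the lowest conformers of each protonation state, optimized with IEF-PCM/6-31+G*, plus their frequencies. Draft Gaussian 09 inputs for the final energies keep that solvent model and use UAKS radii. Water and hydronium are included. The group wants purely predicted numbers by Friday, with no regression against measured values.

What catches my eye is UAKS with IEF-PCM and no regression. That combination can land about two units high, and nothing here would absorb the bias. My zwitterions and anions will spill density beyond their cavities, so the treatment of that charge matters.

I'll keep the geometries and thermal corrections but switch the single points to `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That last keyword compensates for escaped charge. I can hope for half a unit to a unit less error, but only if it takes effect, so I'll look for it in the logs alongside cavitation, dispersion and repulsion. I must resist a bigger basis, which would probably raise the values again.

Water and hydronium get identical treatment so that errors can cancel. Then I'll convert each proton transfer to water with pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, everything at 1 M).

Before sending anything, I want autoionization to give 15–16 from ΔG/1.364 − 3.48. The recipe has narrow support, so I'll also run serine and lysine and examine the signed errors. Ornithine's side chain could still miss by around three units.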